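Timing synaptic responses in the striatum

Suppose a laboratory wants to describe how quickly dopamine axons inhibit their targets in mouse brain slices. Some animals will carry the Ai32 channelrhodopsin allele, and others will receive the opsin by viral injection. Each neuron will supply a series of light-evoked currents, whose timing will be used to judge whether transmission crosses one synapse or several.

Each measured latency includes the time light takes to excite the axon and trigger release. These currents begin later with Ai32 than with virus, probably through lower expression, though changed terminal physiology remains possible. Pooling therefore introduces a technical offset. A fixed delay leaves the standard deviation untouched, and dorsal striatal jitter is low with both routes. Calculate each cell's mean onset time and standard deviation from single sweeps, and analyse them separately. Keep the routes apart, and judge directness against a known monosynaptic connection recorded with the same route and conditions.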